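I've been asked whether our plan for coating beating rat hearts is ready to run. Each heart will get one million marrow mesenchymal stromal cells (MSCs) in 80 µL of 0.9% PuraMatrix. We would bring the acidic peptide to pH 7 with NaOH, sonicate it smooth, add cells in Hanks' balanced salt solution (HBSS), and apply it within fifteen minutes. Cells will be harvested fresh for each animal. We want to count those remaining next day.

The obvious worry is cells deteriorating during a long day of surgery, but each animal gets a fresh harvest.

What holds my attention is that a step meant to protect the cells also changes the state of their carrier before delivery. A material that holds on by assembling probably has to finish doing so on its target. If it sets in the tube, breaking it up can make it spreadable without making it cohesive.

Here that step is the NaOH. It produces compact aggregates and increases MSC death within ten minutes, possibly because of those aggregates. Sonication restores viability, but the milky product almost entirely leaves a beating heart within an hour, even though it clings to a tilted slide. Tomorrow's count would be very low, and we might blame poor engraftment for cells that never stayed put.

So the plan isn't ready, and the neutralization has to go. These MSCs tolerate the untreated mixture, at pH 4–5, for an hour. I'll sonicate only the 2.5% stock, to thin it, then bring 29 µL to 40 µL with concentrated sucrose, giving about 10% sucrose. Once the heart is exposed, I'll gently mix in the cells in 40 µL HBSS and spread it drop by drop. Before the main series, I'll confirm that labeled cells remain after an hour with the chest closed.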